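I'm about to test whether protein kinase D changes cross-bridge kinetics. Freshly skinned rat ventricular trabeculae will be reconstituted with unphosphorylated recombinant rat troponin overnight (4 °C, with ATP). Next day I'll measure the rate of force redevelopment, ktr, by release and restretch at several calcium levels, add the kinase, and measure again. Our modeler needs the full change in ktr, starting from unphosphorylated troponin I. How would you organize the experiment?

The usual approach takes the first recording after exchange as the zero-phosphate state, but this exchange only halves troponin I phosphorylation, to about 0.9 mol Pi/mol. Some sites that your kinase could act on may already be occupied, so your modeler could receive a partial response labeled as the whole one.

Start with a Phos-tag Western for troponin I. Load your recombinant stock and tissue from three stages: before exchange, immediately afterward, and after a dummy session without kinase. From the unphosphorylated, singly and doubly phosphorylated bands, calculate mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). If both post-exchange samples are low, keep your plan. If not, or if blotting isn't available, do the following on the day of recording.

1. Mount the exchanged trabecula. Rinse it three times in rigor buffer made of 25 mM imidazole, 152.6 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
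2. Rinse three more times in that buffer made with 1 mM MnCl₂ instead of EGTA.
3. Leave it for one hour at room temperature in the manganese buffer plus 3,000 units/mL lambda phosphatase.
4. Give it three washes of ten minutes in relaxing solution, and adjust sarcomere length to about 2.1 μm.
5. Record force and ktr at each calcium level straight away.
6. Apply protein kinase D and repeat the recordings.
7. Blot the tissue afterward, including treated companions measured without kinase, to confirm that the baseline stayed low.

The phosphatase also acts on myosin-binding protein C. In unexchanged trabeculae it slows force redevelopment and raises pCa50 by roughly 0.1, so comparing against fibers that never received it would mix the two enzymes' effects. Give your modeler each trabecula's ktr after kinase minus its own ktr after phosphatase, with the force at each calcium level.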